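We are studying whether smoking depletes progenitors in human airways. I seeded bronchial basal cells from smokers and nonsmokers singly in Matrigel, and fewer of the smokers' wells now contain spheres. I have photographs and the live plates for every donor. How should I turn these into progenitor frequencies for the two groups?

A progenitor's clone is seen only if it grows large enough, so sphere counts mix abundance with growth. Smaller clones in smokers could therefore pass for depletion.

Harvest each well, with or without a sphere, into its own airway colony assay. For every donor, report the proportion of wells that produce colonies, and separately the colony yield per positive well. Depletion should lower the first number, whereas weaker expansion lowers the second. The undercount known from mammary cells may differ in airway cultures, so check how often sphere-free wells prove positive in each group.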